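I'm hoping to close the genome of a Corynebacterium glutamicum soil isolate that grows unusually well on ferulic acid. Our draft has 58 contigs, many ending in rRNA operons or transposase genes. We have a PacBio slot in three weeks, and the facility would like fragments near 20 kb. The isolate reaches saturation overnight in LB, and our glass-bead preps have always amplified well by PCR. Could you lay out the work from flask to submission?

Long reads are made from individual DNA molecules, so a repeat is resolved only when molecules survive extraction with that repeat and both flanks intact. Glass beads can leave 2–8 kb pieces, which amplify well but seldom span an rRNA operon. Simply swapping to detergent is unlikely to open this tough envelope.

The key is to combine detergents with Zymolyase. Its familiar target, yeast β-1,3-glucan, is missing from your organism, but the commercial powder also supplies protease, which may help the detergents get through.

1. Harvest 25 ml of saturated overnight LB culture for 5 minutes at 4,000 × g. Prepare a second pellet as a control.
2. Suspend each in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A.
3. Add 30 units of Zymolyase 100T (0.3 mg at 100 units/mg) to the first tube only. The mixture works despite the SDS and requires no lysozyme or proteinase K.
4. Hold both at 50°C for 30 minutes. This is warmer than yeast protocols because it is intended to encourage proteolysis.
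5. Move them to 37°C for 3 hours, inverting occasionally. Rising viscosity signals the release of long DNA.
6. Extract with phenol:chloroform:isoamyl alcohol in a hood, then precipitate with isopropanol. Mix only by inversion and transfer with wide-bore tips.
7. Quantify by fluorometry, since there is no established yield, and run a low-percentage or pulsed-field gel.

You are aiming for about 20 kb. Smearing below 10 kb points to shearing or degradation, while a thin lysate with little DNA points to unopened cells.

Do this well before your slot, because the method has had little validation and the protease explanation is unconfirmed. Keep every ingredient, and let the control tell you what the enzyme contributes. Discuss library preparation with the facility too, as reads can be much shorter than the DNA you submit.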